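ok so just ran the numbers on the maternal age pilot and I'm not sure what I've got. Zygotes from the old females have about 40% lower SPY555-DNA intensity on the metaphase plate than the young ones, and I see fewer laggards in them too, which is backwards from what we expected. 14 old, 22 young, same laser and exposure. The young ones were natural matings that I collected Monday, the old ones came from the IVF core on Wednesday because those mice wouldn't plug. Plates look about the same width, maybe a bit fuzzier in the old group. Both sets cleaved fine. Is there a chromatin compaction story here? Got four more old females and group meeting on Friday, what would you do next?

I wouldn't claim compaction yet, because age is completely confounded with IVF and day. My best bet is a staining difference from the core's medium, handling or time in dye, followed by day-to-day variation in the dye or microscope. Dimmer, fuzzier chromosomes also make laggards easier to miss, so one artifact could explain both results.

Before Friday, I'd use the data you have:

- Compare dye aliquot, medium, staining time and plate depth, since deeper plates look dimmer and fuzzier. Check too whether only the young group had the zona removed, as that may brighten SPY555-DNA labeling by itself.
- Measure background-subtracted intensity summed over the whole plate. The same DNA spread more loosely should lower the mean but roughly preserve the total. A lower total suggests labeling or optics, although chromatin state can affect binding.
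- Dim the young movies to match the old ones' signal and noise, then rescore blind. If laggards disappear, you have a detection problem.

Save the four old females for IVF alongside young ones, with the same sperm, zona handling, dye mix and imaging session, ideally over two runs. Keep embryos identified by mother, since she is your replicate. Adding naturally mated young females would test the IVF effect directly.

If the gap survives, check chromosome volume in fixed, DAPI-stained embryos or with H2B-mCherry. On Friday, present it as a pilot with a confound and a plan, and show raw laggard counts, as 14 versus 22 is too few to establish a reversal.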